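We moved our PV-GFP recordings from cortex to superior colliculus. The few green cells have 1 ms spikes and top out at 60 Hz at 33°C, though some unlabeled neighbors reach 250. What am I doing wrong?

Probably nothing. Neighbors reaching 250 Hz show that your slices and rig support fast spiking, so the green cells are most likely a different cell type from your cortical ones.

- The line may not report PV faithfully here. G42, often called PV-GFP, is a Gad1 transgene, and even Pvalb transgenes can vary by region. Having so few green cells makes this my first suspect. Stain fixed sections for PV and GFP, with cortex as a control, and count the overlap in both directions.
- They may be real PV cells that fire more slowly. Collicular PV neurons are diverse and include glutamatergic projection cells, so PV does not guarantee a fast-spiking interneuron. If the stain agrees with GFP, use biocytin fills and Vgat and Vglut2 in situ to classify them.
- Less likely, the green cells suffer while you hunt for them. Keep illumination brief, and check that access, resting potential and spike height match their neighbors'.

If GFP misses most PV cells, move to PV-IRES-Cre with Ai14 or a Cre-dependent virus, adding Vgat-Flp and an intersectional reporter if you need only inhibitory ones. If fast spiking is what you care about, patch unlabeled cells and stain afterward, keeping recordings short because PV washes out. Meanwhile, log each cell's layer and keep these data separate from the cortical set.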